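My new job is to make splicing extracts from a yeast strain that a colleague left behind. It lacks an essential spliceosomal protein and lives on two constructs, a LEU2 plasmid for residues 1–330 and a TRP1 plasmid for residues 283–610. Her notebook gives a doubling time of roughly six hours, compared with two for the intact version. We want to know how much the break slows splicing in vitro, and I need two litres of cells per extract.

Comparing the boundaries, I see 48 codons present on both plasmids. That rules out the YPD I would ordinarily use. Essentiality protects the function, and a cell that recombined the inserts into one gene could keep that function while losing a plasmid. Its descendants would be enriched by 2^[t(1/Tr − 1/Ts)], where t is time and Tr and Ts are the revertant and split doubling times. Two and six hours give about 250-fold in a day, so I could badly underestimate the splicing defect. I cannot simply cut out the overlap, since both fragments may need it to be stable.

First, and most important, I will select for both markers without a break. Plates, starter, preculture and main flasks all get 0.67% yeast nitrogen base, 2% glucose and supplements omitting leucine and tryptophan. The last night is no exception, because that may be long enough for intact protein to return.

Second, I will stay with glucose at 30°C, since a weak strain may not tolerate heat or a respiratory carbon source.

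Third, I will record my own growth curve in this medium and give each stage Ts × log2(target OD/starting OD). A 10 mL starter can feed a 120 mL preculture. At OD600 1.0, 100 mL of that seeds two litres at 0.05, and reaching 0.8 takes 24 hours if six hours holds.

Fourth, I will harvest while the curve is still logarithmic, adding flasks if I need more cells. The full-length control will carry both markers and grow in identical medium.

Fifth, I will immunoblot every extract beside that control with antibodies covering both fragments. Overnight reversion has little evidence behind it and its mechanism is unconfirmed, so this is how I learn what my strain does. It also catches recombinants that kept both markers. Surprisingly quick growth will make me suspicious, and any full-length band means that the extract is thrown away.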